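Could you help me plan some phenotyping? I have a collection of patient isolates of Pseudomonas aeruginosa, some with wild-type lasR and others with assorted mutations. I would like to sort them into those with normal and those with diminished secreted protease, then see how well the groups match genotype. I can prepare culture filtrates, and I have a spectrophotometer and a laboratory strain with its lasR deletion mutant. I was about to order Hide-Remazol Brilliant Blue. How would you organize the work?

Order skim milk agar and Elastin-Congo Red instead, because that choice will affect your answer more than anything else. Hide powder can make a deficient patient isolate appear normal, and a clean result with your laboratory pair would not rule that out. On casein and elastin, expect a LasR-deficient strain to lose roughly two thirds of its activity or more. Treat that as a guide, as the evidence covers few strains and one medium.

Begin by borrowing clinical parent strains with matched lasR mutants, so you can verify the separation under your conditions. Run these and your own pair with uninoculated medium and filtrate heated to 95°C for 10 minutes.

Grow everything in replicate under identical conditions, say for 24 hours. Use medium to bring the filtrates to the same harvest OD600 equivalent, and freeze single-use portions.

Test each filtrate both ways. On milk agar, add 30 µL to a 6 mm paper disk, allow 16 hours at 37°C, and note the cleared diameter minus the disk. For elastin, add 100 µL to 10 mg of substrate in 900 µL of 100 mM Tris at pH 7.5 containing 1 mM CaCl₂. Shake at 37°C for 6–18 hours, spin down, and take the blank-subtracted A495. Include serial dilutions of wild-type filtrate in each assay to establish its working range and translate readings into relative activity. Raw zone sizes are not proportional to enzyme concentration.

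Have a colleague mask the genotypes, then set each boundary between your proficient and deficient controls, with a margin for replicate noise. Two retained activities mean intact, and two low activities mean reduced, regardless of any hide result. Repeat close calls and splits, giving each substrate's result separately if they still differ.

Finally, unmask the genotypes. For unexpected results, look for a metallic sheen on colonies and low 3-oxo-C12-homoserine lactone, both of which point to LasR deficiency. Leave confirmed exceptions in your analysis, since lasR alleles do not all behave alike.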